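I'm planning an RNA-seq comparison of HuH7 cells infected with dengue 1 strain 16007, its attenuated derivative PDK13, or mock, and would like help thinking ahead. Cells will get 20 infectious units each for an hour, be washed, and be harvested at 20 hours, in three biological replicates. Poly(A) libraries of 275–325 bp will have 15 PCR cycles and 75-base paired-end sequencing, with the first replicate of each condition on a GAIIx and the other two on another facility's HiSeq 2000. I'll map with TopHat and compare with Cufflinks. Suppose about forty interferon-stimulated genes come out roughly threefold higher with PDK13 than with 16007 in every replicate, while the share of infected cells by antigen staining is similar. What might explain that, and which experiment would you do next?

Let's start with what we're measuring, which is host polyadenylated RNA averaged over infected cells and their neighbours. Dengue RNA has no poly(A) tail, so these libraries won't reliably measure viral load, and similar antigen-positive fractions don't guarantee equal viral RNA per cell.

Could the two sequencers produce the difference? Each carries all three conditions, so machine effects largely cancel within replicates. An artefact would have to favour interferon-stimulated genes threefold, only in PDK13 samples, on both instruments. We can dismiss that.

What would we see if the strains provoked cells identically, but their stocks differed? Interferon carried over from producer cells could signal during the hour before washing, and extra defective genomes could stimulate RNA sensors. Both would recur in every replicate made from those stocks. Carryover is the weaker candidate, especially with mosquito or Vero cell stocks, since it needs interferon active on human cells and an effect lasting 20 hours. Defective genomes are harder to exclude, because matching infectious units doesn't match particle numbers.

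Our likeliest reading is a real, stronger interferon response to PDK13, because it either triggers more sensing or blocks signalling less well, for example through NS5-mediated STAT2 degradation. Comparison with mock will show how much each strain induces, but won't establish the cause of attenuation.

Next, we should separate induction from antagonism using fresh, purified, low-passage stocks, with UV-inactivated controls and genome-to-infectious-unit ratios. At roughly 6, 12 and 20 hours, we measure viral RNA, IFN-β, IFN-λ and a few of the forty genes by RT-qPCR, with and without a JAK inhibitor. In parallel, we pulse infected cultures with interferon and stain for STAT2, phospho-STAT1 and dengue antigen. More interferon per viral RNA with equal signalling blockade points to greater induction, while preserved signalling in PDK13-positive cells points to weaker antagonism.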